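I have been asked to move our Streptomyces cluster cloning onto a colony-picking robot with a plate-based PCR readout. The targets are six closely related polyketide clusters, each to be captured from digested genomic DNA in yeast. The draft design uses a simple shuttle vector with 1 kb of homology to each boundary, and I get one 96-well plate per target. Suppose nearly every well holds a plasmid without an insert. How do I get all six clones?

I need to put a whole ADH1 promoter-URA3 cassette between the 1 kb arms and linearize in a short linker between promoter and gene. Faster picking would mostly sample more empty vector, and 50 bp hooks inside the cassette miss some Streptomyces clusters entirely. With the arms outside, reclosure restores URA3 and 5-FOA kills the cell, while capture removes the cassette. I will use URA3-deficient yeast, select for the backbone marker on 5-FOA, and have the robot screen both ends and the middle of each cluster to weed out remaining background.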